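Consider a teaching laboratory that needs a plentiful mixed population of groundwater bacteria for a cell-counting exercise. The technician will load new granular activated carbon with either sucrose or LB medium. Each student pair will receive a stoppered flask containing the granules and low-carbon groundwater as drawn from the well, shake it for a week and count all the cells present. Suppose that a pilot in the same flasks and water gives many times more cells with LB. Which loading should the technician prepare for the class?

The technician should prepare LB-loaded carbon. A flask ranking becomes misleading when it is carried over to columns fed once-through with groundwater, where sucrose can give much more early biofilm despite losing in flasks. Here the class will use closed flasks of the same unsupplemented water as the pilot. The pilot therefore reproduces the intended use, and its ranking applies directly.

The ranking is also the expected one. In closed batches of such water, a shortage of minerals limits growth on sucrose, and LB can yield on the order of fifteen times as many total cells. Sucrose is the better choice for batches that receive mineral salts, whereas LB is the choice for plain groundwater.

The preparation has five steps.

1. Wash and dry the carbon, and weigh out enough for all the flasks.

2. Shake it in sterile LB at the strength used for the pilot. A suitable loading procedure uses 4 mL of solution per gram for 24 hours at room temperature and 150 rpm. Uptake is the fall in dissolved organic carbon concentration multiplied by the solution volume and divided by the dry mass of granules.

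3. Drain the granules and shake them in sterile purified water for 24 hours to remove loosely held medium.

4. Distribute them among the flasks, add groundwater in the same proportion as in the pilot, and shake for the planned week.

5. Count suspended cells by staining a water sample with SYBR Green I and using flow cytometry. For attached cells, sonicate 1 g of wet granules in 10 mL water for 30 seconds, then stain and count in the same way. Express this count per dry gram.

Each pair obtains its total by multiplying the suspended concentration by the water volume and adding the attached count multiplied by the dry carbon mass. The technician can go ahead and load the whole class supply with LB.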